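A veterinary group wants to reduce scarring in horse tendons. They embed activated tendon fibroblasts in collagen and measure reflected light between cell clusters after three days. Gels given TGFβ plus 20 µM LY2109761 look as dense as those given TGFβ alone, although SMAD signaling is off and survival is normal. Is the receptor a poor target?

Let vehicle give signal C and TGFβ give T. A drug blocking fraction b, while adding its own remodeling A, gives approximately D = C + (1 − b)(T − C) + A. Apparent inhibition is therefore (T − D)/(T − C) = b − A/(T − C), so A can conceal complete blockade.

In human dermal fibroblasts, LY2109761 suppresses remodeling near 2 µM but induces it through MEK–ERK at 20 µM. Horse cells may differ, so titrate threefold from 20 to 0.25 µM, with and without TGFβ. Estimate A as inhibitor alone minus vehicle, and judge the receptor where SMAD is silent and A is negligible.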